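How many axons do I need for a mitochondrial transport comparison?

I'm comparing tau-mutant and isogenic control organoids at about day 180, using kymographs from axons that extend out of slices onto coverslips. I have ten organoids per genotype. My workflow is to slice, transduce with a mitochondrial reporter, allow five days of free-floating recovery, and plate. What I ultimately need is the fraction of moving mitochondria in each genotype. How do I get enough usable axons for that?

Best answer: Mature organoid slices attach to coated glass best when freshly cut, and a few days of floating can leave them unable to attach at all. Your five-day recovery could therefore leave you with no axons to film. Fix that before choosing a sample size.

Call plating day 0, and work as follows.

1. On day −2, transduce the intact organoids, preferring smaller ones. The reporter reaches cells near the edge, and no slice has to wait for labelling.
2. On day −1, start an overnight treatment of the coverslips with 0.1 mg/mL poly-D-lysine.
3. On day 0, rinse and dry them. Apply Matrigel, or a 1:1 mixture of 50 µg/mL laminin and 100 µg/mL collagen IV, for an hour at 37°C. Wash with saline.
4. Set the organoids in 3% low-melt agarose and take 200–250 µm sections in ice-cold buffered saline.
5. **Limit incubator recovery to 1–3 hours, then plate.** Lay down slices with sound rims using a wide-bore tip, and add medium slowly.
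6. On day 2, change the medium and confirm that they are anchored. If they drift, review the cutting-to-plating interval first.
7. Look for outgrowth by day 4 and film around day 5. Then stain for axonal and astrocytic markers, because both cell types send out processes.

At day 180 you should expect necrotic cores, but don't cut early to prevent them. The core usually comes away by itself, leaving a ring that can supply your axons.

This guidance is qualitative, and nobody can give you a dependable attachment rate from it. If you must pause after cutting, try that pause alongside same-day plating within one batch first.

As for numbers, axons from one organoid aren't independent replicates. Sample several from each, and use the variation between organoids in a first run to size the full experiment.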